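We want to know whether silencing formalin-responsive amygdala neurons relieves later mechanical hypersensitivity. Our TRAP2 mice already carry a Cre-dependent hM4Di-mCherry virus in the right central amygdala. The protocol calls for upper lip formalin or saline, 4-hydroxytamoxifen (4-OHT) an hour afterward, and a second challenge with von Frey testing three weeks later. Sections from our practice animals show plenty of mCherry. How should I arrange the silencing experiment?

First change when you give 4-OHT, because that decides which neurons you silence. Restraint and needle puncture induce CreER in the central amygdala, so dosing at one hour probably puts hM4Di into those cells too. Any behavioral effect could then reflect silencing a handling response, and no later analysis can undo the labeling.

Plan on a five-hour gap, which lets the brief procedural response fade while formalin-driven activity continues. This is a starting point with limited support. Before committing the behavioral cohort, count mCherry cells after formalin or saline at two and five hours, and after 4-OHT only. Adopt the gap that brings saline close to the drug-only level while formalin remains well above it.

Label habituated, awake mice on that schedule. Then test each with agonist and vehicle in counterbalanced order, blind to group, including saline-labeled and mCherry-only controls. Treat each mouse as one replicate.

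Your conclusion will concern neurons active as sensitization develops, which suits your question. Cells involved only in the initial pain may escape silencing.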